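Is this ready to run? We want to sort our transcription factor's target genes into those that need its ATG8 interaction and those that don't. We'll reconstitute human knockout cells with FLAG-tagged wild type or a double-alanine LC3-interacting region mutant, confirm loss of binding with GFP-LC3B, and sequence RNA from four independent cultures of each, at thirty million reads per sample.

Your sorting uses a customary mutation to represent no binding at all. Such changes may only loosen an interaction, and whatever survives makes it seem less important. Microbiologists meet this with the standard mutant of a stress-signal pocket in RNA polymerase. It tolerates DNA damage much better than a mutant lacking the key recognition contacts, possibly because it still catches some signal.

Your alanines may be equally incomplete, and LC3B reports on just one of six ATG8 paralogs. Genes sustained by the others would land in your independent list.

A double-alanine mutant can indeed lose LC3B while keeping most other ATG8 interactions and its transcriptional activity, although the evidence is limited to one protein. Before sequencing, add a deletion spanning −1 through +8 from the core's aromatic residue, sparing folded domains and localization signals. Pull down wild type and both mutants with GFP alone and GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2, extracting nuclei thoroughly. Base your gene lists on a mutant that binds every wild-type partner poorly while keeping normal abundance, localization and DNA binding.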